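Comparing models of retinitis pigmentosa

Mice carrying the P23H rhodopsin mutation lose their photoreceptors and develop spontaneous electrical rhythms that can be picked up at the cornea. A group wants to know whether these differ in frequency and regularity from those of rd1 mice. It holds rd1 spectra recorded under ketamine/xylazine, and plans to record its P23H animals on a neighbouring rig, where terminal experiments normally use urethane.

Record the P23H mice under ketamine/xylazine too. Urethane alone can move the rd1 peak from 10-15 Hz to about 7-8 Hz and shrink its width from around 5 Hz to around 1 Hz. A slower, more regular rhythm on the neighbouring rig could therefore reflect the drug as well as the mutation. Switching both strains to urethane would match them, but could distort both. Ketamine/xylazine preserves an rd1 frequency like that of isolated retina, even during paralysis and ventilation.

Begin with 87.5 mg/kg ketamine and 10 mg/kg xylazine intraperitoneally, adding 10% ketamine doses before an hour has passed. Leave out diazepam, which almost silences the oscillator, and treat isoflurane and barbiturates as suspect.

Next, deal with breathing, whose 1-3 Hz artefacts lie close to the P23H rhythm near 5 Hz. Gradually slow ventilation to 60 breaths per minute on pure oxygen while monitoring gas exchange. If pancuronium is needed, give 0.4 mg/kg intraperitoneally only once surgical anaesthesia and ventilation are established. Because it hides reflexes, follow a top-up schedule tested in unparalysed animals, track heart rate throughout and supplement at any hint of arousal.

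With the head fixed and whiskers taped back, acquire corneal signals in darkness at 0.1-500 Hz, sampled at 2 kHz. Filter five-second segments at 1-45 Hz, remove contaminated ones and average each eye's spectra. Fit Gaussian peaks above an aperiodic background in log power. Take the mean as the frequency and 2.355 standard deviations as the half-maximum width. Process both strains identically and compare values per animal.

Finally, make sure that the peak is missing in healthy controls and independent of respiratory and cardiac rates. The drug effect rests on limited rd1 evidence, so its size in P23H is uncertain. Separate P23H groups under each anaesthetic would show it. Report the results as applying to anaesthetised mice.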